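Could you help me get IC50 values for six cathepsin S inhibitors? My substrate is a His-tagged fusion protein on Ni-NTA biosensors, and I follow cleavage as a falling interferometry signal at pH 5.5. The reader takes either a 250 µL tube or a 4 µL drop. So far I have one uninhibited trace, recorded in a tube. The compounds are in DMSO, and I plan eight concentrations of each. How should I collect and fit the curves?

Collect the rates in drops. At pH 5.5, tagged substrate leaches from nickel into a tube at a couple of percent per minute. That resembles uninhibitable activity and distorts your curves. In 4 µL, net loss essentially stops, so expect full inhibition to look level.

After a 30-second tube baseline, load to saturation in a drop. Wash for 60 seconds in a tube, then for 30 seconds in a fresh drop with matching DMSO. Replace that drop with enzyme plus inhibitor and fit the linear decline from about 2 to 10 seconds. Keep loading equal and enzyme within the range where rate is proportional to concentration.

Take v as the negative slope minus the drop blank's rate, then fit v/v₀ = 1/(1 + ([I]/IC50)^h), where v₀ is the solvent-only rate and h is the Hill slope. Never subtract tube drift from these rates.

Drop stability rests on limited testing, so first confirm that buffer alone and fully inhibited enzyme stay nearly flat. Leave out EDTA, which strips nickel.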